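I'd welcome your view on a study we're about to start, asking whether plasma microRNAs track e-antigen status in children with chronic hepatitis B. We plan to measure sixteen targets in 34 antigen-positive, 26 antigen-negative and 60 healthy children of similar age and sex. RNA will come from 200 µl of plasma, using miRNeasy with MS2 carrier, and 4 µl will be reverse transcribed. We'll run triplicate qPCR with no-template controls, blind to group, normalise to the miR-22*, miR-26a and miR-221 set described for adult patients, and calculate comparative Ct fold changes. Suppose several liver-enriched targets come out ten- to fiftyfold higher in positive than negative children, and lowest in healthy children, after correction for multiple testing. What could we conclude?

A comparative Ct value measures a target relative to its references, so either can move the result. If the targets were really unchanged, a ten- to fiftyfold difference would require the reference average to shift by about 3.3–5.6 cycles between antigen-positive and antigen-negative children.

References chosen in adults could vary somewhat in children, but these groups are similar in age and sex, and averaging three limits the influence of any one. Differences in platelet content or haemolysis might plausibly shift them by roughly a cycle, which would alter the fold estimate without creating it. Any liver contribution to the references would tend to shrink the difference. A reference artefact would also lift all unchanged targets together and be obvious in the raw Cts, which are informative because plasma and RNA input volumes are fixed.

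Background amplification is another possible source of signal. However, MS2 carrier is common to all samples and the no-template controls check for reagent artefacts, so neither should generate an ordering by antigen status. If healthy children lie near the detection limit, fold changes against them will be imprecise, but the comparison between patient groups remains sound.

The assay does not reveal how the microRNAs reached plasma. Antigen-positive children generally have much higher viral DNA and surface antigen levels, and may differ in liver injury. Secretion, carriage in surface antigen particles and leakage from hepatocytes could all contribute. These would be explanations of a real association, and ALT, viral DNA and quantitative surface antigen would help distinguish them.

The supported conclusion would be that these liver-enriched microRNAs track e-antigen status, being markedly higher in positive than negative children and lowest in healthy children. Normalisation error is very unlikely to explain effects of that size. The result would not by itself show that e-antigen causes the rise or that the microRNAs predict seroconversion.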